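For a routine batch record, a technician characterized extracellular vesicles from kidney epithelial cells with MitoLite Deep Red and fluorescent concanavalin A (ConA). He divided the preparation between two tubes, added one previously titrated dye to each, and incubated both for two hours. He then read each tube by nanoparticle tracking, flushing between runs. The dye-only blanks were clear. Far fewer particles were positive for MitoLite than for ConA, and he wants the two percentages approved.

His approach is sound. A low MitoLite count deserves suspicion when the dye has been incubated together with ConA, which can suppress its detection almost completely despite binding a different target. That situation calls for adding MitoLite first and comparing each channel with its single stain. Here, each tube received only one dye. ConA never touched the vesicles used for the MitoLite reading, so there is no order of addition to change.

He should calculate each percentage as usual, dividing the fluorescent concentration by the scatter concentration from the same tube and multiplying by 100. The lower MitoLite value can stand as measured, accompanied by its variation across replicate readings.

The record should describe these as MitoLite-positive and ConA-positive particles, since ConA can also bind glycans on material other than vesicles. It should give no figure for overlap, because separate tubes cannot show whether the same particle would take both labels. With that wording, the two percentages can be approved without restaining.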